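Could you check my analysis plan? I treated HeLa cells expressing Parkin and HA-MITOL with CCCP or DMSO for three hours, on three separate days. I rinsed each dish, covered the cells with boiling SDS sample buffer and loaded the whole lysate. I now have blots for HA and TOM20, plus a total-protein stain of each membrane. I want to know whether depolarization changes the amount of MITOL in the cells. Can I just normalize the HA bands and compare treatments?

Yes, you can. MITOL needs extra care when cells are homogenized without detergent and separated into pellet and supernatant. It can then detach from mitochondria and look cytosolic, possibly because p97/VCP remains active in the homogenate. Your cells went straight into boiling SDS, which denatures such enzymes, and you loaded everything together. MITOL is counted wherever it was, so your lysis needs no change.

Start by choosing unsaturated exposures and confirming with a lysate dilution series that the signal is in the linear range. Subtract local background from each HA band and divide by the total-protein signal in that lane. Avoid TOM20 as the denominator, because Parkin activation can lead to its degradation.

For each day, divide the normalized CCCP value by its DMSO partner. Plot all three ratios, and calculate the mean and confidence interval on the log scale. Look above the main band too, since ubiquitinated MITOL would migrate more slowly. Report the result as a change in total tagged MITOL, without drawing conclusions about its location.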